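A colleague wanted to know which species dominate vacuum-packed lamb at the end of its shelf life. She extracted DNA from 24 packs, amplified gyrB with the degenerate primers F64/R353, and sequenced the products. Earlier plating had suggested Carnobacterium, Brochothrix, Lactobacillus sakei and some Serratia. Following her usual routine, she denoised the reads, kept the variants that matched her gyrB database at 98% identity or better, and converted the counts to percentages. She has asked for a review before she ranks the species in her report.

Go back to the unfiltered variants, recover the parE reads, and add them to each species' gyrB reads before ranking anything.

These primers also amplify parE, a paralogue of gyrB, in Firmicutes. It supplies roughly 70–95% of Carnobacterium reads and 80% of Brochothrix reads, but only 30% of L. sakei reads and none from Serratia. Her filter therefore cuts Carnobacterium counts about 3- to 20-fold and Brochothrix about fivefold, while L. sakei loses little and Serratia loses nothing. That is enough to put the wrong species first.

I would redo the analysis as follows.

1. Extract both genes from several genomes of each expected species, trim them to the amplicon, and label them by gene and species.
2. Assign all variants against this combined reference. Replace the 98% rule with cutoffs based on distances within and between the reference species, since strains of one species may share only 94–95% gyrB identity.
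3. For each pack, divide a species' gyrB plus parE reads by all gyrB and parE reads. Do not halve the result. Two targets might seem to invite double counting, but species dominated by parE tend to remain slightly underestimated even after summing.
4. Calculate parE / (gyrB + parE) for each species in each pack. It should be fairly steady, so investigate swings well beyond 10–15 percentage points for low counts or misassignment.
5. If she counts lineages, keep the genes apart, because one strain can give a variant of each.
6. Check a mock community, and compare several packs with genus-level 16S profiles or species-specific qPCR. For qPCR, multiply proportions by total bacterial load, regress against the qPCR estimates on log scales, and inspect residuals by species.

The report should call the abundances semiquantitative. Brochothrix in particular can still fall far below its 16S estimate, so a low rank needs independent confirmation.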